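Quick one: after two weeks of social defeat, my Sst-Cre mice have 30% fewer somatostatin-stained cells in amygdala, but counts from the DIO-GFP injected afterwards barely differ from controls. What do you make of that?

My best bet is that the neurons are still there but contain less somatostatin, so some have dropped below your staining threshold. DIO-GFP needs only enough Cre to recombine once and then runs off its own promoter, so it is insensitive to a partial fall in Sst expression. Even cells that recently lost detectable peptide and mRNA may be labeled, because Cre protein may linger or be supplied by very low transcription. Because you injected after defeat, those cells were alive and still had some Cre.

I'd check in this order:

1. Co-stain existing sections and score the fraction of GFP cells with detectable somatostatin, along with intensity per cell. Reduced peptide predicts more weak or negative green cells after defeat, so don't discard them as leak if Cre-negative controls are blank. Stain both groups together to exclude a batch effect.
2. Run RNAscope for Sst. Fewer transcripts per cell indicate downregulation, whereas normal mRNA points toward increased release or altered peptide processing.
3. If co-labeling is unchanged, recount at matched levels within the injection core, since variable viral spread can hide real cell loss. Labeling before defeat in the next cohort would test survival more directly.
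4. How long Cre lasts here is uncertain, so co-stain Cre and somatostatin at the injection time point. Stable Cre counts, with more lacking somatostatin after defeat, indicate that affected cells remain accessible.

Analyze central and basolateral amygdala separately, blind and with the mouse as your unit, because their Sst populations can respond differently. For now, report "fewer somatostatin-immunoreactive cells."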